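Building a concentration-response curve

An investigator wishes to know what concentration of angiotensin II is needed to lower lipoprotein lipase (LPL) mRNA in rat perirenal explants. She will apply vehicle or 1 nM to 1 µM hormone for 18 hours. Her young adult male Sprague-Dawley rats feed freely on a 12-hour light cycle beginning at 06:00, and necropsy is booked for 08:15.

A flat curve from this schedule might be read as low potency when the tissue was simply unready to respond. Angiotensin II suppresses LPL in fat harvested midway through or at the end of the light period, but not at its start or in mid-darkness. Responsiveness follows the abundance of phospholipase C β4, the probable link in the inhibitory pathway. The 08:15 slot is uncharacterized and lies near an insensitive time, however well the rats ate overnight.

Rebook necropsy for noon, six hours after lights-on, with successive animals following shortly afterward. Provide chow up to euthanasia, as fasting removes the response even at a favorable hour. Distribute each donor's fat across all concentrations and hold preincubation constant. Normalize LPL Ct to a reference gene, subtract the donor's vehicle value to obtain ΔΔCt, and plot 2^(−ΔΔCt) against log concentration.

Noon is a working default resting on sparse evidence. Before running the full curve, compare ΔΔCt at 1 µM between 06:00 and noon harvests.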